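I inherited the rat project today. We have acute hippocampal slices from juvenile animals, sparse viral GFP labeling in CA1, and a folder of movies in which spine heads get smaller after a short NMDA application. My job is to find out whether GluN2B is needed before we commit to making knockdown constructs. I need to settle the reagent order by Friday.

I need to stop agonist binding, since in mice that triggers shrinkage through GluN2B without ion flow. Allosteric inhibition with Ro 25-6981 could halve my current, leave shrinkage untouched and wrongly talk us out of the knockdown. I'll order conantokin-G, which competes at the glutamate site, and apply 2 µM from 40 minutes before recording until the end. Then I'll compare baseline-normalized spine fluorescence against vehicle 50–60 minutes after NMDA, by animal. These are mouse conditions, so I'll check that the peptide inhibits our receptor responses and that MK-801 spares shrinkage in rats.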